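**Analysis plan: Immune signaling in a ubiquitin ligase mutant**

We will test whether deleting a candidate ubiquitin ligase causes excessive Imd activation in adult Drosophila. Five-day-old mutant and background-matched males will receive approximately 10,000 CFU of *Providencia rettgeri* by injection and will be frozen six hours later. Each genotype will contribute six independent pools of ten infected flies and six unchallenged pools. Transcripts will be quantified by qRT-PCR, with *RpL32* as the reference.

**Primary outcome.** We will judge hyperactivation by *Attacin D* (*AttD*), which depends solely on Imd under this challenge and can exceed wild-type induction. Diptericins can give a complete false negative here, so *DptA* will only document induction.

**Calculation.** ΔCt will be target Ct minus reference Ct. Subtracting the infected wild-type mean gives ΔΔCt. We will compare infected genotypes on the ΔCt scale and report 2^(−ΔΔCt) with confidence intervals.

**Secondary outcome.** *Defensin* has stimulus-dependent inputs and responds to both Toll and Imd in this infection, which can obscure repression of Relish-only transcription. Elevation of both transcripts will suggest general pathway restraint, while elevation of *AttD* alone will suggest selective repression.

**Validity.** Because reports from different laboratories are inconsistent, we will run a *pirk* mutant in parallel. If its *AttD* does not exceed infected wild type, a negative result will be considered inconclusive, and we will test a lower dose or another transcript. A positive result will require confirmation over a deficiency to exclude background effects.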